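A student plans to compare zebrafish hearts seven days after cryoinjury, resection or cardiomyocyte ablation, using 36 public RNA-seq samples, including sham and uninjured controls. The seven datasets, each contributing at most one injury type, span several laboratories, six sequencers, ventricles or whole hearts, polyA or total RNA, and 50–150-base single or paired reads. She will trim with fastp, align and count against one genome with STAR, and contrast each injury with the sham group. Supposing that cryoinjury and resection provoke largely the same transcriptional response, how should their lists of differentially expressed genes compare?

If the two injuries provoke much the same response, we would expect strongly overlapping lists, with inflammatory, extracellular matrix and cell-cycle genes changing in the same directions.

However, no dataset contains both injuries, so injury type is confounded with study. Whole hearts contribute atrial and outflow tract transcripts that ventricles largely lack, while total RNA libraries retain transcripts that polyA selection removes. These differences can rival the injury response, and common trimming and alignment will not remove them. Comparing each injury with pooled shams therefore adds study-specific genes to each list. Peculiarities of the shared shams can also create false overlap, and unequal replication will change list lengths.

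The expectation of closely matching lists therefore does not hold. They will probably share a core of strong injury genes yet differ substantially, even with identical biology. She should compare each injury with controls from its own dataset, then compare fold changes across studies. Where a dataset lacks controls, batch correction cannot reliably separate injury from laboratory.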